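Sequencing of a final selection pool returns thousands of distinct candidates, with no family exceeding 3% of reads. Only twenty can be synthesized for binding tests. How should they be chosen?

Choose across families, favoring enrichment over raw abundance, which partly reflects PCR bias. A pool with no family above 3% can still contain good binders.

Trim the primers, cluster by similarity and, if possible, sequence one or two earlier rounds and a matrix-only selection. Drop families enriched on the matrix or seen in unrelated selections, then divide the slots as follows.

1. Give ten to the fastest-enriching families, requiring enough reads to trust the ratio.
2. Give five to the most abundant remaining families.
3. Give four to other families with a recurring motif or distinct predicted fold.
4. Keep one for a scrambled control, to reveal nonspecific binding.

Order the commonest actual sequence in each family, since a consensus may never have been selected. Keep the primer regions for now, as they can be part of the fold, and match the chemistry used in selection. Without earlier rounds, move the enrichment slots to abundant families and shared motifs.

Before ordering, check that the final pool binds better than the starting library. If it barely does, two or three more stringent rounds are a better investment. Otherwise, fold all candidates identically, screen at two target concentrations, such as 50 and 500 nM, and run full curves on the best few.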